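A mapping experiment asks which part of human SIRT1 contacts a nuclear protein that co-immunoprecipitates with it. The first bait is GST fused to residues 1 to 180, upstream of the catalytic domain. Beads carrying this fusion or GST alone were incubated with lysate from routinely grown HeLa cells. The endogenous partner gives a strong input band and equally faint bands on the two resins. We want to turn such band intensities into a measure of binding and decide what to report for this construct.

Start with what puts prey on a bead. Let T be the amount offered, f the acylated fraction, a and d the capture efficiencies of acylated and unmodified prey, and n the nonspecific recovery. At low recovery, the bound amount is approximately

B = T[fa + (1 − f)d + n].

When a sirtuin holds a substrate through its acyl-lysine pocket, a can greatly exceed d. Deacylation inside the cell then hides the interaction, which is the reason for giving cultures nicotinamide before harvest. This bait ends before the catalytic domain and has no such pocket. There is no preference for substrate over product to account for, so we use a single efficiency, c, and f cancels:

B = T(c + n).

GST alone gives B₀ = Tn, and therefore c = (B − B₀)/T. Routinely grown cells and the standard comparison are appropriate.

1. Lyse the cells for 30 minutes on ice in Tris-buffered saline containing 1% NP-40 and protease inhibitors. Centrifuge at 14,000 × g for 10 minutes and reserve some supernatant as input.
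2. Offer about 500 µg of lysate to 30 µg of immobilized fragment, and the same amount to GST resin, overnight at 4°C.
3. Wash five times in lysis buffer and elute in sample buffer.
4. Blot each entire eluate beside a known fraction q of the lysate offered, keeping exposures unsaturated. Stain the membrane to confirm that the bait is intact.
5. Call the input intensity I. Since T = I/q, calculate c = q(B − B₀)/I, and repeat with independent lysates.

Here B and B₀ are alike, so c is near zero. Provided the fusion is intact, report that residues 1 to 180 are insufficient for detectable binding under these conditions, and continue mapping.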